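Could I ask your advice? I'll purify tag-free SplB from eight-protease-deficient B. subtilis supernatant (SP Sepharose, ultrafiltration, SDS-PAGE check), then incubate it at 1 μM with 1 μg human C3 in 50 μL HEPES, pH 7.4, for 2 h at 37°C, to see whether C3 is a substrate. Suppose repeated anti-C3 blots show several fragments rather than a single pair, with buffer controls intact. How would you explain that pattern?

Let's put the amounts on the board. C3 is about 185 kDa, so 1 μg in 50 μL is roughly 0.1 μM. We therefore have about nine SplB molecules per C3 for two hours. SplB is selective, favouring cleavage after glutamine in particular sequence contexts, but that exposure gives weaker sites time to be cut. A first cut can also loosen the protein and expose further sites.

Now we draw C3 as its two chains, alpha at about 115 kDa and beta at about 75 kDa. Just two incompletely cut sites in one chain can give five fragments on a reducing gel, and a polyclonal antibody may see most of them. So we have no particular reason to expect a single pair.

Could a Bacillus protease be doing the cutting? The intact buffer controls exclude C3 breaking down by itself, but say nothing about what accompanies SplB, and SDS-PAGE could miss a contaminant at roughly 1%. With ordinary B. subtilis supernatant, that would be a serious worry. Here, though, the eight deletions remove nearly all extracellular proteolytic activity. Whatever remains would have to follow SplB through cation exchange and still be active enough after dilution to rival an enzyme present in excess over its substrate. That is possible but unlikely, and multiple bands alone don't point to it.

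We would therefore read the pattern as C3 being an SplB substrate in vitro, cut at several sites, with some bands representing intermediates. A time course and an enzyme titration should separate early products from later ones, and the loss of each parent band will show which chain is cut. For confirmation, we would expect an identically purified, catalytically inactive SplB to leave C3 intact. Given the enzyme excess, the result establishes susceptibility to cleavage without telling us how efficient it is under physiological conditions.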